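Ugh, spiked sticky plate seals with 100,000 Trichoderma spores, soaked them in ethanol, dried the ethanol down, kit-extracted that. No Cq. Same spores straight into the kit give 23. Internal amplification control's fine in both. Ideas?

Skip the ethanol and bead beat the seal itself. Soaking and drying down can lose the entire signal, whereas direct beating should get you close to your Cq of 23. My bet is that the spores never left the adhesive, though the loss could come later. Your amplification control argues against inhibition.

- Cut up a freshly spiked seal and beat it in lysis buffer, about 1 cm² per tube, keeping the pieces from sticking together. If the glue sheds into clumps, try another brand, as that can ruin recovery.
- Any released spores may have dried onto the tube in a gluey film. To try salvaging them, add beads and buffer to that same tube, or pellet any remaining wash.
- Leached adhesive could spoil column binding. If so, use CTAB and chloroform before the column.

To tell these apart, extract a soaked seal, spores dried down from ethanol alone, and spores added to blank seal residue, alongside your direct control. Check a soaked seal under the microscope first, since stuck spores should be obvious.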